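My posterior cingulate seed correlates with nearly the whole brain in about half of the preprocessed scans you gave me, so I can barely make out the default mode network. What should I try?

The likeliest cause is shared signal from motion and breathing. Preprocessed often means only aligned and normalised, so check whether those scans were also denoised, and whether good and bad scans were treated alike.

If they weren't denoised, regress out 24 motion terms and five components each from eroded white matter and CSF masks. Filter at about 0.01 to 0.1 Hz in the same model, and censor volumes with framewise displacement above 0.5 mm, or 0.2 mm for stricter cleaning. Aim to retain at least five minutes per person.

To identify the source, compare carpet plots from a few good and bad scans alongside their motion traces. Brain-wide bands coinciding with movement suggest motion, while slow bands without it suggest breathing or drowsiness. Also check that the seed sits in grey matter. A 6 mm radius sphere near MNI 0, -52, 26 is typical.

If the maps remain diffuse, add global signal regression, which is usually the most effective fix. Medial prefrontal cortex and both angular gyri should then stand out. Apply it to everyone and report results both ways, because it introduces negative correlations and can alter group differences. If you'd rather avoid it, group ICA with dual regression usually isolates the network well.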